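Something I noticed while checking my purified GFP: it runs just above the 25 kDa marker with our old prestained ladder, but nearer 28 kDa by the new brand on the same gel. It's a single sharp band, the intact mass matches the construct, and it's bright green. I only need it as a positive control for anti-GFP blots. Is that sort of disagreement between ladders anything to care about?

No, that's normal, and your GFP is fine to use. The dyes on prestained markers change how they migrate, so their labeled sizes are approximate and vary with brand and buffer system. A difference of 2 to 3 kDa is unremarkable, and both readings fit GFP at about 27 kDa. Your intact mass is much better evidence than either ladder.

Pick one ladder for the project and note which it is. If you ever need a closer size estimate from a gel, use an unstained standard.

For the positive control, start with about 5 to 10 ng per lane, and keep it a lane away from faint samples, because purified protein can easily overwhelm them. Heat it in sample buffer as you do your samples, since unheated GFP can stay folded and run at a different position. Freeze some ready-to-load aliquots and you'll be set for many blots.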